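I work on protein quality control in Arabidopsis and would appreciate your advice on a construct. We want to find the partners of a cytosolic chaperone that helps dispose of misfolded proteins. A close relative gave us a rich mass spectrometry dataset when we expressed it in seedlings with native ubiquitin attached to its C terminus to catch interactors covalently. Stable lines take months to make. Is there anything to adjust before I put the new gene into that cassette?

Mutate the cassette's ubiquitin to K48R before transforming, and use that version for both chaperones and their conjugation-defective controls. Native ubiquitin can abolish nearly all hits for one bait while its close relative performs well. Your protein's disposal role makes it a particular concern, because lysine 48 chains probably send trapped complexes to the proteasome.

I am extrapolating from human cells, where that mechanism is only inferred. As an unvalidated check, express both variants transiently and compare their conjugate ladders with and without a short proteasome inhibitor treatment.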